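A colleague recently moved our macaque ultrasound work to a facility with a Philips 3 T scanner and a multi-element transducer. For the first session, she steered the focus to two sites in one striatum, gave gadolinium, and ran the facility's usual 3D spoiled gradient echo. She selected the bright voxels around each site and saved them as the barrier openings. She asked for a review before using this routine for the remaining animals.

These masks may include blood vessels. Spoiled gradient echo avoids the strong tissue contrast that hides faint leakage on MPRAGE, but gadolinium is still circulating, so both vessels and leaks look bright.

The most useful change is to acquire T1-weighted 3D variable-flip-angle turbo spin echo, known as VISTA on Philips and SPACE on Siemens. Flowing blood fades during the echo train, whereas stationary enhancing tissue keeps its signal. She should proceed as follows.

1. Collect the registration anatomy and any susceptibility or oxygenation images before contrast.
2. Aim for TR 700 ms, TE around 6.4 ms and 0.5 mm isotropic voxels over 128 × 128 × 96 mm. These are Siemens values, so confirm their equivalents with the site physicist.
3. Keep the T1 preset's bandwidth, flip angles and train length initially. Shorten the train if pilot foci blur, and add averages if noise dominates.
4. Give 0.1 mmol/kg gadolinium. Injection about 2.5 hours after sonication is workable. Pick the scan delay from serial pilot images and hold both intervals steady.
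5. Register to the anatomy and outline enhancement along the beam paths to both sites, since the skull can break an opening into fragments.
6. Verify that major vessels are dark and the opposite striatum lacks matching spots. Use three planes to reject slow veins and normal choroid plexus.

The preference over spoiled gradient echo rests on blood suppression rather than direct comparison, and results vary among laboratories. She should therefore run both in early sessions, in alternating order, and compare (target mean − mirrored mean) / noise standard deviation.

Her existing scan remains usable if she has a matching pre-contrast image to subtract and masks the vessels.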